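An empty site on an antibody map is easily misread as a site that vaccination never boosted. But the antibody fragments must stay attached to their influenza protein throughout purification, and weak binders possibly detach before the microscope sees them.

Similarly, a protein that clusters in mildly heated yeast can be absent from granules collected by centrifugation, although standard markers remain. Its association probably disintegrates when the cells are opened. Both methods show only what endures preparation.

**Exercise.**

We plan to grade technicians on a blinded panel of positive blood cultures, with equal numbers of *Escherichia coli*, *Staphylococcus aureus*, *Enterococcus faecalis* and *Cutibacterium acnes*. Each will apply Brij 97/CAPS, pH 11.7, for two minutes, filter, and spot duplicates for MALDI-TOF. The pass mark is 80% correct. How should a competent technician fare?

**Solution.** The grading assumes that every specimen withstands a step built to destroy cells. Such steps can remove vulnerable targets while hardier ones suggest that all is well. Lysis and filtration match the purification, the three reliably identified species match the yeast markers, and *C. acnes* may be the missing protein. If it is lost, flawless work earns at most 75%, and a competent technician fails.

This preparation can prevent identification of *C. acnes*, and often of *Neisseria meningitidis*, reportedly by lysing them before the filter. A thick wall is no guarantee. Because results vary between laboratories, have an experienced operator test each panel species in seeded blood bottles first, and confirm that its colonies identify. Grade direct identification only on species that pass, and assess the others from subculture of untreated broth.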